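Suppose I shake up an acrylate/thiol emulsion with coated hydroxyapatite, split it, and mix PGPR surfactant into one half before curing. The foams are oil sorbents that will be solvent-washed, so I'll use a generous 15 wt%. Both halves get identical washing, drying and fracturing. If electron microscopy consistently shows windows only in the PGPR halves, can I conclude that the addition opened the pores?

Best answer: Many would suspect preparation damage, but your controls undergo the same handling, so handling alone can't explain the difference.

More interesting is that one stabilizer follows another onto finished droplets. That can leave pores closed, probably because too little penetrates the particle shells. For low doses, the suggested answer is to shake in monomer-diluted surfactant just before the last water portion, since premixing can destabilize the emulsion. Results differ among labs, so anyone restricted to a low dose should check the timing.

That difficulty depends on surfactant being scarce, however, and you are using 15%. Addition at the end can work at higher doses, and your windows would show directly that it had. So yes, conclude that the treatment opened this formulation's pores, and go on adding PGPR to the finished emulsion.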